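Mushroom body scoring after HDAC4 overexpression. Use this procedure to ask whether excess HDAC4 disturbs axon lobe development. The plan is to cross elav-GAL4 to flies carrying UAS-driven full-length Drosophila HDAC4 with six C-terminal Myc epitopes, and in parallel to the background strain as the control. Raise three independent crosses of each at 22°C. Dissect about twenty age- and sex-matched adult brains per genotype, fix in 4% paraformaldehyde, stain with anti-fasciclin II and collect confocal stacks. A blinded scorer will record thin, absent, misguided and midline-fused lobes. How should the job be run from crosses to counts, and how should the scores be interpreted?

GAL4 is less active at 22°C than at 25°C, so expression will be moderate. It still works throughout lobe development, however, and both genotypes share the temperature, so this affects severity without biasing the comparison.

Cross virgin driver females to transgenic or background males, keeping food and density alike. Expect adults in roughly two weeks. Dissect six or seven matched brains per cross, fix for about 20 minutes, wash in PBS with Triton X-100, block, and apply anti-fasciclin II followed by fluorescent secondary antibody. Code the slides and image through the full depth of the lobes. The α and β lobes stain strongly and the γ lobes weakly, so faint γ staining is normal.

Exclude torn brains before decoding. Record each defect by hemisphere, but count each brain once when comparing the proportions affected with Fisher's exact test, and check that the three crosses agree. A consistent excess over the driver-only control indicates that HDAC4 overexpression disturbs lobe development. Similar scores argue against a large effect at this expression level.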